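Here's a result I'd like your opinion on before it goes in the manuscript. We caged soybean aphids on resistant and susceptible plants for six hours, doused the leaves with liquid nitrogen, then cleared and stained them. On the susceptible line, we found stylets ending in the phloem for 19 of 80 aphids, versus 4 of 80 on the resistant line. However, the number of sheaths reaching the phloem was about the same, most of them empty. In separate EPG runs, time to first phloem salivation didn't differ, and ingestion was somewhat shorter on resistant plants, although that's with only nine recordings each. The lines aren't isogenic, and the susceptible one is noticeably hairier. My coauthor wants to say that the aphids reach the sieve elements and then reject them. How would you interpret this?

Your coauthor is probably right, but "reject" goes a little beyond these data. Similar sheath counts and times to first salivation suggest that aphids reach the phloem on both lines. The stylet counts (24% versus 5%, Fisher's p about 0.001 if aphids are independent) suggest that they spend less time there on resistant plants.

I'd weigh three explanations:

- Aphids leave the sieve elements sooner. This fits best, but an empty sheath doesn't show how long they stayed, or that a sieve element was punctured.
- Stylets were dislodged more often on the smoother, resistant leaves, where aphids may be less sheltered from the pour. A direct stream tends to knock aphids off and pull out their stylets, which also leaves empty sheaths. Check which face you doused, compare numbers caged and recovered, and look for detached bodies with their stylets still attached and for partly withdrawn stylets.
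- The lines froze at different rates. However, hairs should slow freezing and allow more withdrawal on the susceptible line, which would shrink your difference.

The quickest check is in your existing EPG files. Compare the proportion of E1 periods followed by E2, E2 bout length, and the number of aphids sustaining E2 beyond ten minutes. Repeated salivation followed by withdrawal would support rejection. Also see whether the proportion in phloem phase around six hours differs between lines by roughly the same ratio as in the frozen samples. Expect the frozen counts to run lower, since even careful freezing can lose half or more of the stylets.

Nine recordings per line is thin, including for claiming equal access, so I'd bring that to about 20. Freezing ten or so aphids per line during confirmed E2, using your original method, would give a rough check of whether stylets stay in place equally well. For future experiments, pour onto the opposite face with the aphids hanging beneath, so the leaf shields them. Analyse the counts with plant or cage as a random effect, and avoid attributing the difference to a particular gene, since the lines aren't isogenic.

If you submit now, I'd write: "Sheaths reached the phloem at similar frequencies on both lines, but fewer aphids had stylets there on resistant plants, consistent with reduced acceptance of the phloem." Rejection can then go in the discussion as the likely explanation, with the difference in hairiness and possible stylet loss during freezing acknowledged.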